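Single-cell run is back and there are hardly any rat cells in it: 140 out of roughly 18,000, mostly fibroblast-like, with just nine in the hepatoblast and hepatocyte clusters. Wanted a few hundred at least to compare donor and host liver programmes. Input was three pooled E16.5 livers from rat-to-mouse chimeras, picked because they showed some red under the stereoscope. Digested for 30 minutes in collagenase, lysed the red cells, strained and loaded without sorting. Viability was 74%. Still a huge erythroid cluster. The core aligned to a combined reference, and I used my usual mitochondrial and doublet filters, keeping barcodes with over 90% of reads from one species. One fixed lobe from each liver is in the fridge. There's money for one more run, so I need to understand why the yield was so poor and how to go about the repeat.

Most likely there were few rat liver cells to begin with: contribution is often low, red signal may be stromal, and blood cells swamp unsorted preparations.

1. Stain the fixed lobes for reporter and HNF4α. Few double positives means screening more embryos or comparing in sections instead. Plenty suggests processing losses.
2. Recheck discarded barcodes with relaxed species and mitochondrial cutoffs, since ambient mouse globin can push rat cells below 90%.
3. Pilot a gentler 15 to 20 minute digest, aiming above 85% viability. Deplete Ter119 and CD45 cells, as lysis spares erythroblasts.
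4. Sort live reporter-positive and negative cells, remembering that mouse antibodies may miss rat blood, and load roughly equal numbers.

If contribution is low and younger hepatoblasts would suit your comparison, check whether E13.5 yields more, since embryos rich in rat cells tend to die by about E14.5.

Only book the run once the pilot predicts at least 1,000 sorted rat hepatoblasts.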